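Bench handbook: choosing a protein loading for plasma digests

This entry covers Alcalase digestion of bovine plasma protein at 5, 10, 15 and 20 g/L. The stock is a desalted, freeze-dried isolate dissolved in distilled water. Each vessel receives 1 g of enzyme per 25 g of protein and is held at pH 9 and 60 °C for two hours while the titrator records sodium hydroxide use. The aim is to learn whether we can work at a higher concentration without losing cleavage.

A dilution series can mislead when the stock is whole citrated plasma. Its small solutes can lower the measured degree of hydrolysis (DH) by about a third even in the weakest mixture, so that material needs dialysis and a new protein assay before it can show what the proteins themselves can reach. Our isolate is already desalted, and distilled water puts none of those solutes back. Prepare the series by ordinary dilution.

1. Measure protein in the dissolved stock. Powder weight includes moisture, and both the enzyme dose and the DH depend on the true protein mass.
2. Dilute with distilled water to the four loadings, preparing replicate vessels of equal volume. Replicates show how large a difference must be before it means anything.
3. Bring each vessel to 60 °C and pH 9, then zero the base reading. Alkali used for this adjustment does not represent enzymatic cleavage.
4. Add Alcalase at 1:25 by mass, so that every gram of protein receives the same dose.
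5. Hold the pH for two hours with standardised base and record the volume used. Cleavage releases protons at this pH, so base consumption tracks the bonds broken.
6. Calculate DH (%) = 100 × V × N / (m × α × h). V is base volume in mL, N is its normality, and m is protein in grams. Use α = 0.992 for these conditions and h = 8.3 meq/g for bovine plasma protein. This puts all vessels on the same scale.
7. Plot DH against loading and read any reproducible trend as an effect of loading. Choose the highest concentration that gives acceptable cleavage.
8. If peptide size matters, stop further digests at a matched DH and compare their size distributions, because the same extent of cleavage can yield different peptides.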